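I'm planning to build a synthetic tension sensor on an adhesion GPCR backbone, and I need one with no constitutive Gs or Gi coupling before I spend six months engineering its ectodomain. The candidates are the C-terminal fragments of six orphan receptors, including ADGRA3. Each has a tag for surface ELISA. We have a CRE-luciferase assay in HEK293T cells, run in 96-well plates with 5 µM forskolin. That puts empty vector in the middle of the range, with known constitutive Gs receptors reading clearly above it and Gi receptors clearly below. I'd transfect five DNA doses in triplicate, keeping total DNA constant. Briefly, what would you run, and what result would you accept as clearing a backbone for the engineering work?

Your assay has room to move in both directions, and the controls show that it detects Gs or Gi activity. Those controls, though, presumably each favour one pathway. Your orphans could couple to both, and you intend to select on a flat result. With forskolin present, Gs stimulation and Gi inhibition can offset each other, so a doubly coupled receptor could look like your best backbone. That is a real risk for adhesion receptor fragments, ADGRA3 included, because removing the ectodomain can expose the tethered agonist.

The five doses would not reliably uncover this, since both activities can rise together with expression. Omitting forskolin would help reveal Gs, but Gi could still suppress it. Pertussis toxin separates them directly. With Gi disabled, hidden Gs activity should lift the signal above empty vector, while Gi activity should appear as a toxin-dependent rise beyond any seen with vector alone.

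Poor trafficking could also produce a flat line, but your ELISA covers that. Constant total DNA handles much of the transfection burden. Crosstalk from other pathways onto CRE is more likely to reject a usable candidate than to clear a bad one, so I would not add a wider signalling panel for this decision.

I would run your planned titration in 5 µM forskolin with and without overnight pertussis toxin at about 100 ng/mL, on three separate days, normalising each arm to its own empty vector. Clear a backbone only if it shows no dose trend in either arm and no receptor-specific toxin shift, with confidence intervals inside a margin fixed beforehand, say 20% of vector. The two conditions for trusting that result are that the toxin abolishes suppression by your known Gi receptor, and that the candidate's surface expression reaches at least the level you need for the sensor. A fragment that is flat without toxin but rises with it fails. I am fairly confident that a pass would exclude coupling large enough to matter at those expression levels in HEK293T cells, which is enough to justify starting the engineering.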